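A few rinses in sugar-free medium change how yeast reacts to the respiratory inhibitor azide. Particles inside washed cells slow less than those in cells dosed directly, even with glucose restored. Why the rinsing protects is unknown.

Likewise, fluorescence from freeze-tested cereal leaves ranks winter survival better in late winter than just after hardening, possibly because natural frosts prepare their membranes. Each result records the lead-up as well as the test.

Now assess this plan.

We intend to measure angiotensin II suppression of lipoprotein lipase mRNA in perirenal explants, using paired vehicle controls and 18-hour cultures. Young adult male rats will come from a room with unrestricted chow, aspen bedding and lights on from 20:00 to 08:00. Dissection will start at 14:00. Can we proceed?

A uniform treatment follows a period that shapes the living sample, and its effects need not vanish on transfer.

- The rinses and frosts match the donor's recent light and feeding.
- Azide and freezing match the hormone.
- The weakened or misleading reading matches a false negative for suppression.

The plan needs changing, because 14:00 is mid-dark here. Although rats eat at night, fat taken then or at lights-on shows no detectable suppression. It responds when taken six or twelve hours after lights-on, probably owing to higher phospholipase C β4. Use rats accustomed to lights-on at 08:00, so that 14:00 falls six hours later, or collect from this room at 02:00. Either way, leave food available until euthanasia.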